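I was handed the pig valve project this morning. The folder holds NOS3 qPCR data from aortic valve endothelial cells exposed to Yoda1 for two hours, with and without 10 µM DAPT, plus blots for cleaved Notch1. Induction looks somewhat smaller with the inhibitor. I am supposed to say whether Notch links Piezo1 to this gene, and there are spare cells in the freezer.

These numbers come from the end of a chain: Yoda1 opens Piezo1, calcium enters, and ADAM10 and γ-secretase are thought to release active Notch1. Calcium also reaches genes by other routes. Since DAPT can trim the entry itself by something like 30%, I could see a smaller response with no role for Notch. A blank cleavage lane would not settle it.

I cannot borrow that thinly supported human figure for pig valves. I need fura-2 traces with the inhibitor present, dosed and timed as before. I'll integrate the 340/380 rise above baseline over a set window extending into the sustained phase, take off each no-Yoda1 control, and work out 1 − (inhibitor area / vehicle area).

I also want 5 µM GI254023X in the calcium, blot and RNA experiments. It inhibits ADAM10 and should stop cleavage while leaving entry alone. If it does, and NOS3 induction drops, I have support for the pathway and can test NOTCH1 by knockdown, checking calcium again. If induction survives, I'll suspect DAPT's upstream effect. For today, my answer is that the data are inconclusive.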